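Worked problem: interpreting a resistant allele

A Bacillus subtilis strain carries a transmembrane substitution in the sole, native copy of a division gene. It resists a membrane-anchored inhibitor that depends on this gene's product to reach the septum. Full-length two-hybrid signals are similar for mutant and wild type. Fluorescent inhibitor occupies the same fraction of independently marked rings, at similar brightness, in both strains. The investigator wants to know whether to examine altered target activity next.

An unchanged two-hybrid signal can mislead when a helix substitution prevents recruitment in the native cell while the overexpressed proteins still associate in the reporter strain. In that circumstance, division rings form but the inhibitor is spread around the membrane. Here the inhibitor occupies the rings normally, and no wild-type target is present to bring it there. The ordinary reading, that the interaction is retained, is therefore appropriate. There is no need to construct a truncated binding probe before proceeding.

The investigator should go on to examine activation and tolerance. Grow mutant and wild type without inhibitor in the same medium, sample at the same stage of exponential growth, and stain the membranes so that cells within chains can be distinguished. Compare lengths across independent cultures.

Shorter mutant cells at a similar growth rate would support hyperactive division. Normal lengths would leave tolerance of bound inhibitor as a reasonable hypothesis, though they would not prove it. In either case, resistance alone does not establish increased activity, and a direct measure of target function would strengthen the conclusion.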